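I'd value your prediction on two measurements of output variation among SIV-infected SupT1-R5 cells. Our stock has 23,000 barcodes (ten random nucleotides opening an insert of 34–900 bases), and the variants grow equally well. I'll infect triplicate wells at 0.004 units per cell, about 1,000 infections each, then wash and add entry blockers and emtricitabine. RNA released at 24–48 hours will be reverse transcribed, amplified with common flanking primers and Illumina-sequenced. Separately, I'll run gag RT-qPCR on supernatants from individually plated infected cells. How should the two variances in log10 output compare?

Common flanking primers copy the whole insert, so your amplicons differ by up to 866 bases. Short ones amplify and cluster on Illumina flow cells much more efficiently. Even a 10% advantage per cycle gives roughly elevenfold over 25 cycles. Most barcodes will mark one infected cell, but their read counts will reflect both output and insert length, however equally the viruses grow. The gag assay uses one fixed amplicon and avoids this.

So I expect a larger log10 variance from the barcodes, with the excess being technical, although dropout of long inserts could trim it. I'd plot counts against insert length and compare variances within narrow length classes.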